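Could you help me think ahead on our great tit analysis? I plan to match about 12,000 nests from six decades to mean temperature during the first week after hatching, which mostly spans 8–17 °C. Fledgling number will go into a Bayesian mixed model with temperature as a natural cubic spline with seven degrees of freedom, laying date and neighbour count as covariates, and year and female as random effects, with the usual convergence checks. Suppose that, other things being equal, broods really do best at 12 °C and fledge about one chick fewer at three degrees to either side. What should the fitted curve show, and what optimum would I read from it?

The first thing I would consider is whether the spline could decide where the peak falls. Seven degrees of freedom gives about six interior knots, which at the usual quantiles would be roughly a degree apart through the middle of your data. That easily resolves a hump six degrees wide, and a cubic spline can peak between knots. The linear constraint at the boundaries is far from 12 °C.

Excess flexibility could add wiggles, but they should be small. Assuming a residual standard deviation of roughly two to three chicks, a thousand or more nests per central degree gives sampling error of around a tenth of a chick, somewhat more given shared weather. That could nudge a rounded summit, but would hardly relocate it against a one-chick fall on either side.

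Temperature also tracks laying date and year, which reduces the independent information available. This would be serious if those terms almost fully determined it, but warm and cold weeks fall at different dates across sixty springs, leaving plenty of variation.

You should therefore see a clear hump peaking at about 12 °C, with predictions about one chick lower at 9 and 15 °C and wider credible bands towards 8 and 17 °C. Plot it on the fledgling scale with covariates held fixed, and take the maximum from each posterior draw to get an interval. I would expect your estimated optimum to land within roughly half a degree to a degree of 12 °C.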